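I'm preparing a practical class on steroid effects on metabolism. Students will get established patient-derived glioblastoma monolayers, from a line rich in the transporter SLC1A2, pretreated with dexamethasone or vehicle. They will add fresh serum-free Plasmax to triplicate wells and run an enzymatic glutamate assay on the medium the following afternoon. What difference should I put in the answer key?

Your students will set something going and then leave it unwatched for a day. When a response is over quickly, a late look can make it seem never to have happened. Immunologists face this when they trap interferon inside stimulated monkey blood cells for staining: if they block secretion late, a brief burst has already escaped, and responsive cells look inactive.

Here the burst is uptake after feeding. Plasmax supplies only about 100 µM glutamate, which these monolayers can exhaust in roughly three hours, spending the other 21 close to zero. Dexamethasone can hasten clearance in lines with abundant SLC1A2, but the vehicle wells have all night to catch up. I would therefore expect two readings at the assay's floor, and a class wrongly concluding that the steroid does nothing. Their calculated consumption would simply be the amount supplied.

Experience differs among laboratories, so rehearse before writing the key. At the class's density and volume, collect medium at feeding, at 30 minutes, and at 1, 2, 3, 6 and 24 hours, including wells without cells. Find the stretch where glutamate falls steadily and remains easily measurable. Then have students take several samples within it, probably during the first two hours, and compare slopes corrected for the cell-free wells and for protein.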